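A hasty reader would write off the RNA in spiders kept for years in 95% ethanol at room temperature. Such specimens can yield thousands of gene sequences, probably because dehydration slows decay and because assembly software needs only overlapping pieces.

Formalin kills coral algae, which seems to rule out a viability stain. Yet cells that were alive when fixed reportedly still exclude trypan blue, while those already dead take it up. Nobody knows why.

In both cases, the feature being read outlasts the specimen.

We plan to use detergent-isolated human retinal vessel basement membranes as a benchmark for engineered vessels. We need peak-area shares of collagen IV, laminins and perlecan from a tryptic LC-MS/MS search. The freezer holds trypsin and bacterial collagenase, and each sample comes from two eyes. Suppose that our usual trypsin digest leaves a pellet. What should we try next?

The available aid attacks one of our targets, which invites us to reject it, although damage often spares enough for a measurement.

| Case | Treatment | What stays readable |
|---|---|---|
| Spiders | Warm storage | RNA pieces |
| Algae | Formalin | Dye exclusion |
| Membranes | Collagenase | Probably the globular NC1 ends of collagen IV |

Avoiding collagenase would leave part of the benchmark unmeasured in the pellet. The parallels only justify trying it, and the size of the signal has to be known separately.

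With the whole digest analyzed, collagen IV remains a leading component, at roughly 13–21% of matrix peak area. Add 50 µL of collagenase at 1,000 U/mL to membranes in 150 µL of PBS, and incubate for 24 hours at 37°C. Reduce, alkylate and trypsinize overnight. Confirm dissolution, desalt everything, search as usual, and check for α1:α2 near 2:1.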